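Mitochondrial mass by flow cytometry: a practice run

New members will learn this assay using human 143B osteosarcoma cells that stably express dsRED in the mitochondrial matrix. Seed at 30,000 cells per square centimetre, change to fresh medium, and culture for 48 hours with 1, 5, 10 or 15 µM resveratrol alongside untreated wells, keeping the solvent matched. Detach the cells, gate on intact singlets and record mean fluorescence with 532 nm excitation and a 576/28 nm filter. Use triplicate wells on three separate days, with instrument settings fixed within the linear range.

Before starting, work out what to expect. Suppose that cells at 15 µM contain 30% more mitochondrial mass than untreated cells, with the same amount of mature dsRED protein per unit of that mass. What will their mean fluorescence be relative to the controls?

Your cytometer adds up the red light from each cell, so the signal follows total mature dsRED. If the result misled you despite good controls, the likeliest weak point would be the link between dsRED and mass, since slower division can let a stable reporter accumulate. That matters in real cultures, but your exercise fixes mature dsRED per unit mass, which removes the problem from this prediction.

Resveratrol could also contribute light of its own, which solvent controls would not reveal. To matter, it would have to supply several percent of a bright reporter signal. It absorbs in the ultraviolet and emits in the violet to blue, so 532 nm light barely excites it, and at 15 µM it will not appreciably absorb the red emission either. Ordinary cellular autofluorescence would shrink the ratio slightly: a background making up 5% of the control signal would turn 1.30 into about 1.29.

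You should therefore expect the 15 µM cells to have about 1.3 times the mean fluorescence of the controls, a 30% increase, using means on a linear scale.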